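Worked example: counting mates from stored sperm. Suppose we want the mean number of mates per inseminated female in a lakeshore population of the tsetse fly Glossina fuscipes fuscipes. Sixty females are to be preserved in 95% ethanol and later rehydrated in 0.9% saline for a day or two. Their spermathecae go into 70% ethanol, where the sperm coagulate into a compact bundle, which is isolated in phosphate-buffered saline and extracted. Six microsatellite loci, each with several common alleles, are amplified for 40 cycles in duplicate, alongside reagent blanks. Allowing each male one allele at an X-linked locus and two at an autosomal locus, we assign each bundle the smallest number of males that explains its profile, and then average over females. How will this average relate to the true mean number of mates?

Each bundle pools sperm from the males represented in storage, so the method asks how few males could have supplied its alleles. Provided that every scored allele is paternal, that number cannot exceed the true number of mates.

The main threat to this bound is female tissue. Her alleles could make a single mating look double, especially at an X-linked locus, and neither blanks nor duplicates would expose them. However, ethanol turns the sperm into a discrete mass that can be lifted out of the tough spermathecal capsule, leaving the female cells largely behind. To give convincing peaks, her DNA would need to make up roughly 5–10% of the template. Against thousands of sperm, that means something like a hundred cells or more, which is a piece of tissue rather than a trace. Forty cycles amplify both sources together and do not preferentially enrich hers. Contamination should therefore be confined to occasional poor dissections or nearly empty spermathecae, which can be checked against the female's own genotype.

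Errors in the other direction are built into the count. Males share alleles, although with six variable loci two males will rarely pass as one. Three pass as two much more easily, because detecting the third requires five alleles at an autosomal locus or three at an X-linked one. A male who contributed little or no stored sperm will also be missed, however variable the markers.

The average should therefore be a minimum estimate, at or somewhat below the true mean number of mates. It will be close if most females mate once or twice and store appreciable sperm from each male, and will fall further short if three or more mates, or very unequal contributions, are common.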